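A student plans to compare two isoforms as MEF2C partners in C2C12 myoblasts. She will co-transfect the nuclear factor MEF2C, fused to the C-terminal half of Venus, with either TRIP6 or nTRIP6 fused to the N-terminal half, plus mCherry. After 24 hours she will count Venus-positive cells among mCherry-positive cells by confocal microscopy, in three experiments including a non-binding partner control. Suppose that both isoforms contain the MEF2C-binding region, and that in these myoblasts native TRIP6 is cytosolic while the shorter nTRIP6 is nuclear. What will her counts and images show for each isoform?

Venus complementation requires both binding and access to the same compartment. The isoforms share the binding region, fragment and transfection marker, so their main difference is access to nuclear MEF2C.

The tags could upset this comparison if they redirected either protein. However, Venus fragments carry no targeting signal, and they would have to mask an export or import signal enough to relocate much of the protein. That is unlikely, particularly as TRIP6's exclusion from the nucleus depends on active export. Staining the fusions would confirm their locations and comparable expression, which mCherry does not report.

Background also need not cancel exactly against the non-binding control. Reassembled Venus is effectively irreversible, so brief encounters with newly made MEF2C, or with TRIP6 shuttling through the nucleus, can accumulate over 24 hours. To equalise the counts, these encounters would have to push most transfected cells over the detection threshold. At moderate expression, with MEF2C promptly imported and TRIP6 promptly exported, a weak residual signal is more likely than one rivalling two proteins concentrated together.

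The expected result is therefore a substantial fraction of mCherry-positive cells with nuclear Venus fluorescence for nTRIP6, well above the control. TRIP6 should give far fewer positives, near or somewhat above control, with any signal concentrated in the highest-expressing cells. This would identify nTRIP6 as the isoform that partners MEF2C in these myoblasts, with the difference reflecting localisation rather than an inability of TRIP6 to bind.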